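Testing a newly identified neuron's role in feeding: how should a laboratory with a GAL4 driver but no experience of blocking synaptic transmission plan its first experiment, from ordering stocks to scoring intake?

Start with tetanus toxin and a dye intake assay. Order UAS-TNT, its inactive version and UAS-mCD8::GFP from Bloomington, and confirm the driver's expression first.

Cross the driver to both toxins, and each parent to your background strain, at 25°C. Starve groups of ten same-sex, five-day-old offspring for 18 to 24 hours on wet tissue, then offer 100 mM sucrose with 1% Brilliant Blue for 15 minutes. Freeze, homogenize, spin and read at 630 nm against standards, subtracting extract from undyed flies.

Aim for ten groups per genotype over three days, coded blind, and require a difference from every control. Include fed flies, since starvation can hide increased appetite.

If TNT kills the flies or impairs climbing, use UAS-shibire-ts at 31°C, warming the controls too.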